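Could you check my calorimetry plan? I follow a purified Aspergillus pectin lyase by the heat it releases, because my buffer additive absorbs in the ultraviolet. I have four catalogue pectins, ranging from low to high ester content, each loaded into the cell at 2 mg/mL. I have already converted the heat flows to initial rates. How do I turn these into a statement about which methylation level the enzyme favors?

Measure chain length first, because it varies among commercial pectins and can predict lyase rates better than methylation, whatever the detector. Run size-exclusion chromatography, assay methylation, and choose similarly long pectins near 0, 55 and 80% methylation, buying more if necessary. Some lyases ignore size, so check yours with equally methylated short and long products.

Next, collect heat rates across 0.01–2 mg/mL and fit v = Vmax·S/(Km + S). Methylation often moves Km far more than Vmax, so your single loading could hide or reverse a preference. Compare Km and Vmax/Km.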